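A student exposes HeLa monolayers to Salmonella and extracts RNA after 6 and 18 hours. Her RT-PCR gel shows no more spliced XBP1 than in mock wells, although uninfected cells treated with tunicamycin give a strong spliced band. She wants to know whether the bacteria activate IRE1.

Her gel leaves the question open. Infection can deplete RTCB, the ligase that completes splicing, while phosphorylated IRE1 still signals to JNK. She should prepare lysates with phosphatase inhibitors at 1, 4, 8 and 24 hours, then blot phospho-IRE1 (Ser724), total IRE1, RTCB and phospho/total JNK. Next, she divides the infected phospho/total IRE1 ratio by that of time-matched mock. A reproducible rise, ideally with JNK activation that IRE1 knockdown prevents, indicates active IRE1. Splicing is reported separately. Published findings vary, so she must check whether these readouts diverge in her cultures.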